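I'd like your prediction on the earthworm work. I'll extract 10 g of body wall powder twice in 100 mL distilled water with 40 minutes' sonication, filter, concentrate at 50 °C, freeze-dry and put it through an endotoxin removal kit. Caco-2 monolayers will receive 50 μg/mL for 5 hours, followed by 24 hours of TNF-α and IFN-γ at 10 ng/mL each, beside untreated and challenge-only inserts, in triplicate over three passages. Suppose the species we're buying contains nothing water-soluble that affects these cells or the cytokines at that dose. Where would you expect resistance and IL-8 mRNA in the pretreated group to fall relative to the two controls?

The endotoxin removal step catches my eye, since it is the only one likely to add anything besides water. Could a trace of buffer or leached ligand protect the cells? It would be heavily diluted on reaching 50 μg/mL extract, and would still have to blunt a full day of cytokine signalling. Even polymyxin B, a common ligand, would help mainly by binding lipopolysaccharide, which isn't your challenge. I see no realistic protection there.

I would expect the pretreated inserts to match the challenge-only ones within experimental scatter. IL-8 mRNA should be similarly raised above untreated levels, and resistance should fall by the same amount, although that fall may be modest at 24 hours.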